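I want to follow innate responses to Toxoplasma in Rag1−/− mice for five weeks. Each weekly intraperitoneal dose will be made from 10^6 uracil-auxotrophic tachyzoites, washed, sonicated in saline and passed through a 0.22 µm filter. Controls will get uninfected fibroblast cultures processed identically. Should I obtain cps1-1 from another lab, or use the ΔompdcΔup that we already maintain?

**Best answer:** Most people would worry about responses to fibroblast debris, but your matched control covers that.

What catches my eye is a disabled organism in a poorly defended host. Things regarded as inactive can retain enough function to matter when something amplifies it. In neural tracing, a supposedly silent receptor gene apparently leaks enough to admit tracer into the wrong cells. Likewise, live ΔompdcΔup starts dividing at about 1 µM uracil, against 32 µM for cps1-1. Probably for that reason, 10^6 can multiply without reverting and kill Rag1−/− mice within three weeks. Live dosing therefore calls for comparing thresholds with a tolerated strain.

However, multiplication needs an intact parasite. Sonication breaks yours apart, and any survivor is much too large for that filter. You're injecting a cell-free extract, which no amount of uracil can revive. Changing strains would buy you no safety, so use your own ΔompdcΔup on the planned schedule.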